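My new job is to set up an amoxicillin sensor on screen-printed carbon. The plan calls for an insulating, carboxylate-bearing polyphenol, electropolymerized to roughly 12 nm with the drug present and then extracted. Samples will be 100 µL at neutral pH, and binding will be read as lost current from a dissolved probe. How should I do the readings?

I'll be looking for a modest extra obstacle, and those go unseen when a task stays easy. Cold detergent tests have this weakness: loosely and tightly anchored membrane proteins both stay insoluble, until moderate warming separates them.

If my extracted film hardly slows the probe, filled and empty sites could give the same current, and I'd wrongly blame the imprinting. Thin poly(indole-3-acetic acid) does this with ferrocenedimethanol and hexaammineruthenium, despite blocking both before extraction. For my polymer it's only a suspicion.

I need a probe that the emptied film still holds back, so I'll start with 10 mM ferricyanide at pH 7.4. I'll compare all three on bare, coated, extracted and rebound electrodes, look for incomplete recovery after extraction, and keep whichever gives the best fractional drop beyond the non-imprinted control's.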